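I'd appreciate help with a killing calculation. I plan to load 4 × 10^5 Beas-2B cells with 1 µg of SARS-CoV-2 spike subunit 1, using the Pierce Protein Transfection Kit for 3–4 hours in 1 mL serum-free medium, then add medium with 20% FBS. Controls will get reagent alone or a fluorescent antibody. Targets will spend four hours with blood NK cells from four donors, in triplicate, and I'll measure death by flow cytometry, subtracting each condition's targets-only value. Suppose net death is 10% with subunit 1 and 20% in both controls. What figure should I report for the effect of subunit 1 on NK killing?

Subtracting each condition's targets-only value removes the death caused by loading itself, so the net values represent death attributable to NK cells. The matching controls indicate that delivering an unrelated protein has no effect beyond the reagent, making 20% the appropriate reference.

Simple subtraction can understate killing if one condition has fewer living targets to begin with. However, to explain a halving, subunit 1 would have to leave only half as many viable targets as the controls, which would be obvious in your targets-only wells. Ordinary differences matter little: backgrounds of 10% and 5%, for example, would give corrected killing of about 11% and 21%.

The relative reduction is (20 − 10)/20, or 50%. Average the triplicates and calculate this within each donor, then give the mean and confidence interval with n = 4.

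Report that loading with subunit 1 reduced NK killing of Beas-2B cells by about 50%, from 20% to 10% net death, an absolute decrease of 10 percentage points.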